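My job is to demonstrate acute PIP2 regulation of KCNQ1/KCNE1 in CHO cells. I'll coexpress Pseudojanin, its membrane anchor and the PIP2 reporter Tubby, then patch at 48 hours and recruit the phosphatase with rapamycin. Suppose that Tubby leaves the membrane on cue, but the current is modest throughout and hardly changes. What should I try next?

I'd be judging a response against a starting state in which the machinery is already installed. Such machinery seldom rests completely, and its background work can use up the range available for a response. Plant cells carrying a hormone-inducible luciferase are a reminder: left overnight without hormone, they make so much that it probably conceals the later induction.

My version would be two days of lipid hydrolysis, probably by enzyme reaching the membrane from the cytosol. A channel that had already shut would look unresponsive. Tubby can't reassure me, because it can stay at the membrane while this current is suppressed.

Pseudojanin plus anchor can leave almost no KCNQ1/KCNE1 current even without rapamycin. That isn't everyone's experience, so my next experiment should check it. I'll compare untreated current densities with active and dead enzyme, both with anchor, in 10–25 fluorescent cells each, including the nearly silent ones. If the active group has little current, I'll consider a voltage-sensitive phosphatase, or try briefer expression and repeat the baseline comparison.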